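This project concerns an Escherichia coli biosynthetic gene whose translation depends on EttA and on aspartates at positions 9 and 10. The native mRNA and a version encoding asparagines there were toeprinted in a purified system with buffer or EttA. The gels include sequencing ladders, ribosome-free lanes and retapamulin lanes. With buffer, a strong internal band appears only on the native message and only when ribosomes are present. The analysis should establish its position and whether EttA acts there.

The buffer reaction already contains a band that requires both ribosomes and the acidic pair. These ribosomes remain on the mRNA long enough to be detected, so the ordinary comparison with active EttA is appropriate.

Some EttA-dependent motifs leave no toeprint without the factor, probably because ribosomes detach. Those cases call for capture with ATPase-deficient EttA-EQ2, run beside buffer and active EttA on native and neutralised templates. Here the stall is visible, and we will proceed without the mutant.

We will read the band against the ladder and assign the P-site codon about 15–16 nucleotides upstream, checking the offset against the retapamulin initiation band. We will then compare its share of total lane signal between buffer and EttA reactions. Clearance by EttA will be interpreted as rescue of a stable stall. Persistence will be reported as no demonstrated rescue under these conditions.

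Finally, we will replace each aspartate separately in a reporter, because the mapped position alone cannot identify which residue causes the stall.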